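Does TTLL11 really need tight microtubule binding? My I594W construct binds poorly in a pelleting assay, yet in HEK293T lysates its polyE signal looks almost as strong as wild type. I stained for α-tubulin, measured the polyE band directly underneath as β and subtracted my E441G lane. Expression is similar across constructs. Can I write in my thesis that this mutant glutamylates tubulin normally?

Not yet, because you may have measured another protein. PolyE picks up an unidentified TTLL11 substrate sandwiched between α and β in HEK293T, and binding mutants go on modifying it. E441G doesn't generate that signal, so your subtraction leaves it in.

Reprobe the membrane with a β-tubulin antibody and quantify only the polyE band that aligns with it, normalised to total tubulin. If the bands merge, rerun longer with less lysate. This pattern rests on qualitative blots, so let your overlay decide. Expect true β to fade in I594W while the band above it remains.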